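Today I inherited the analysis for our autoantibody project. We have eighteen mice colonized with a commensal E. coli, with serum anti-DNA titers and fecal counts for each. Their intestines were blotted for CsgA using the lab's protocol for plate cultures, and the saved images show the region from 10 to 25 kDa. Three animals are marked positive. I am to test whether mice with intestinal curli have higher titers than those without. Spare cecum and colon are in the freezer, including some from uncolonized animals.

My comparison is only as good as those labels, and I cannot trust the negatives yet. The culture protocol uses formic acid once. Curli in tissue can resist that and sit in the well, which these images exclude. I could be putting curli-bearing mice in the negative group, so I will redo the blots with three full acid rounds, allowing a little over three days for treatment.

1. I will grind cecum and colon under liquid nitrogen. Cecum often gives the stronger signal.
2. I will boil 50 mg of each powder for 10 minutes in 500 µL of SDS sample buffer, spin for 5 minutes at 25,000 × g, and give the pellet two 500 µL water washes.
3. In the hood, I will suspend it in 500 µL of 90% formic acid. The entire suspension then gets 1 hour at −80°C and 24 hours on an acid-compatible lyophilizer.
4. I will do step 3 a second and a third time, using fresh acid. This is the part I must not shorten.
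5. I will add 50 µL of 1× sample buffer, spin for 2 minutes at 25,000 × g, and load 20 µL of supernatant straight away, unboiled, on a 5% stacking, 12% resolving gel.
6. I will transfer with the wells attached and score monomer (15–17 kDa) and dimer beside acid-treated purified curli.

That standard may dissociate more easily than my samples, so it cannot certify them. Support for this procedure is thin and comes from Salmonella, so I will first check on equal aliquots that signal moves out of the well across zero, one and three rounds. Uncolonized tissue, and curli-mutant tissue if obtainable, will be processed identically to reveal background. Samples with specific signal only in the well get additional rounds before classification.

Only then will I compare titers, labeling the groups "detected" and "not detected" and accounting for fecal counts, since sparse colonization can also produce a blank lane.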